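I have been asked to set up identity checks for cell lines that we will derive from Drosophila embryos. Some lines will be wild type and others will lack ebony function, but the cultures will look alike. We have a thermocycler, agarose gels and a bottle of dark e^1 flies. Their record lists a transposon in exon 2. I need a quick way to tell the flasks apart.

Before collecting embryos, I should amplify across that site in dark homozygous adults. Stocks of e^1 can give a wild-type-sized product, so I could label every mutant flask normal. Results differ between labs, which makes my own bottle the deciding test.

Since we only need loss of function, I would rather use e^11. I will locate its roughly 500 bp deletion and flank it, so an 800 bp normal product becomes about 300 bp. I will confirm the loss by western blot, because e^11 lacks detectable Ebony protein despite elevated mRNA.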